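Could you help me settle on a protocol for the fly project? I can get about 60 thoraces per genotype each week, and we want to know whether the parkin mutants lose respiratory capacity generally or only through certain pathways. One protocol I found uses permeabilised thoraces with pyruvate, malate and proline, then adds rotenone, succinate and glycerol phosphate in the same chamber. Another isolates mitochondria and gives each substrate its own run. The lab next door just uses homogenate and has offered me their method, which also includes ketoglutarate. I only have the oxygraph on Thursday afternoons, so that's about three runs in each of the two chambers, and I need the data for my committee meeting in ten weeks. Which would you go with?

I'd go with permeabilised thoraces and the sequential titration. It tests several pathways in each of your six weekly chambers, whereas separate substrate runs would leave you little replication. Isolation also uses up flies and may selectively lose damaged parkin mitochondria.

Start with three thoraces per 2 mL chamber at 25 °C, gently opened and permeabilised in about 60 µg/mL saponin for 15 minutes on ice, then rinsed. Add pyruvate (10 mM), malate (2 mM) and ADP (5 mM), followed by proline (10 mM) so you can see its contribution. Continue with cytochrome c (10 µM) to check membrane damage, rotenone (0.5 µM), succinate (10 mM), glycerol phosphate (15 mM) and antimycin A (2.5 µM) for background. Keep oxygen above roughly 150 µM.

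Pair mutants with age- and sex-matched controls in every run, swapping chambers. Two practice weeks and six of collection give you up to 18 samples per genotype, with two weeks spare. Use several independent crosses, and wash thoroughly with ethanol because rotenone carries over.

Freeze spare thoraces for citrate synthase, and report rates both per thorax and per unit of enzyme, since mutant flight muscle degenerates. Proportional falls suggest a general loss, while changed ratios between steps point to particular pathways.

If permeabilisation is still erratic after two weeks, use your neighbours' homogenate with the same titration. Skip their ketoglutarate, which can lower the later succinate rate despite rotenone and mask a genotype difference, probably because it favours formation of oxaloacetate, a complex II inhibitor. That applies to mouse brain mitochondria and may not hold in flies, so if you want to include it, first compare succinate rates with and without it.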